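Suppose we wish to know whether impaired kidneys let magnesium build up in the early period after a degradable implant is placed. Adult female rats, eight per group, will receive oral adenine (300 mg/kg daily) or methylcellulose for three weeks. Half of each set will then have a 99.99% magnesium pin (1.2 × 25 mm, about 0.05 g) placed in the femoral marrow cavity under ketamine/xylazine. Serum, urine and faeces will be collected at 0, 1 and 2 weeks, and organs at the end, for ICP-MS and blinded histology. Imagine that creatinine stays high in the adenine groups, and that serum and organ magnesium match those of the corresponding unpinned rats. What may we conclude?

Magnesium will accumulate only if the pin supplies more than the body can dispose of. The persistently high creatinine tells us that the kidneys were impaired while the pin was present, and the unpinned adenine rats allow us to separate the pin's effect from that of kidney disease itself.

We might wonder whether two weeks is too short to include the fastest corrosion. For that to matter, release would have to start slowly and surge later. Very pure magnesium generally does the opposite: the fresh surface corrodes fastest, then slows as hydroxide, carbonate and phosphate deposits cover it. The experiment therefore spans the period when release is likely to be greatest, which is also the period we asked about. A brief serum rise in the first days could fall between samples, but one that has cleared by day seven is not a build-up.

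The amounts also make the result unsurprising. The pin has about 1 cm² of surface, so at a rough corrosion rate of 0.2–1 mm per year it would release about 0.1–0.5 mg daily. A rat eats a few tens of milligrams of magnesium each day on ordinary chow and absorbs several milligrams or more. The pin adds only a small fraction to that load, and damaged kidneys can compensate by excreting a greater share of the magnesium they filter. For the same reason, any rise in urinary or faecal magnesium may be lost in normal variation.

We may conclude that, at this implant size and degree of renal impairment, the pin caused no detectable accumulation of magnesium in serum or the sampled organs over the first two weeks.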